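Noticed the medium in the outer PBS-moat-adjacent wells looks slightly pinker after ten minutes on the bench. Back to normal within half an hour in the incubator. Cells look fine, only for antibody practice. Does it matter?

No, it doesn't matter for antibody practice, so carry on with the plate. Bicarbonate-buffered medium loses CO2 on the bench, the pH rises a little, and phenol red turns pinker. Wells nearest the edge show it first because they exchange gas fastest under the lid, and the PBS moat limits evaporation without stopping CO2 loss. The colour returning in the incubator is just what you'd expect.

If you later run something more sensitive, a few habits will keep the wells consistent:

1. Take out one plate at a time, with reagents ready, and keep the lid on between steps.
2. For live work lasting more than about 20 to 30 minutes, use medium with 10 to 25 mM HEPES.
3. Spread controls and treatments across the plate, so that position can't masquerade as an effect.

It would only need attention if wells stayed pink after an hour or two in the incubator. In that case, check for low volumes if it's only the outer wells, or check the CO2 supply if it's the whole plate. Once the cells are fixed, the colour the medium turned on the bench is irrelevant.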